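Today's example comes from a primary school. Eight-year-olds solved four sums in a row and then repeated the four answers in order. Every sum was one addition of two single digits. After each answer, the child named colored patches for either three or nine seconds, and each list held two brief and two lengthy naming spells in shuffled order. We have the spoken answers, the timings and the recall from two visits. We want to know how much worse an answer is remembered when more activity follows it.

Before we compare delays, let us ask how each answer was produced. Children remember the result of a multi-step sum less well than that of a short one, although they only begin holding it once the calculation ends. That causes trouble when a fixed mix of long and short sums creates the delay. The answers that wait longest then tend to come from short sums, and their advantage hides some of the forgetting.

Here, though, every answer came from a single addition. The delay was set by color naming, so there is no difference in sum length to adjust for, and the ordinary analysis is right.

Score recall against whatever the child said when solving. For each answer, total the seconds of activity that followed it. Then fit a logistic regression of recall on that total, with a child intercept, the visit and serial position as a category. Look at each position and visit before pooling. The slope is our forgetting estimate. It reflects both passing time and interference, so we will not call it pure decay.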